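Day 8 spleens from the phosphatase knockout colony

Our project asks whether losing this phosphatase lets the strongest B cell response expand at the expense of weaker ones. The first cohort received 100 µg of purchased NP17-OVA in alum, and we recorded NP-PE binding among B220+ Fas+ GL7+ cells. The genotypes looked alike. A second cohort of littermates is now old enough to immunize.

Switch to two lighter conjugates, since NP17-OVA lets NP win so completely that stronger dominance can go unseen.

1. Prepare roughly 3 and 9 NP per OVA. Densities are nominal, so confirm in wild-type animals that OVA and NP lead, respectively, with both detectable.
2. Give each conjugate to separate groups of both genotypes. Stain parallel tubes with NP-PE and OVA tetramer to see both competitors.
3. Divide the usual leader's frequency by the runner-up's in every mouse. Higher knockout ratios under both conjugates support stronger dominance, whichever specificity leads.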